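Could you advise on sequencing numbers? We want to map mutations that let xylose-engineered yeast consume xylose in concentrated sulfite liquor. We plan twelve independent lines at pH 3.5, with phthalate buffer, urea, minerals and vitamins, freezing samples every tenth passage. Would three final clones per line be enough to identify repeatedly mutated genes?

Before counting clones, consider that every line faces heavy stress on a basic diet. Such a diet can support the beginning of a response without supporting its completion. Mouse muscle stretched in simple buffer, for instance, signals for growth but shows no clear rise in protein synthesis, possibly for want of nutrients that complete medium provides.

Your yeast reaches xylose only after hexoses and acetate, and mineral-fed cultures can plateau before then. Recurrent mutations would probably concern survival or lag, and you could misassign them to xylose use however many clones you sequenced.

Spend the effort on getting lines through the xylose phase. Although the supporting evidence covers just one strain and liquor, I would give about eight lines 10 g/L yeast extract, restart all at OD600 0.1 or less, and assay xylose at transfer. Screen isolates from all twelve in concentrated urea-mineral liquor, where only some enriched lines are likely to perform. Then set your sequencing numbers by how many independent lines yield confirmed xylose consumers.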